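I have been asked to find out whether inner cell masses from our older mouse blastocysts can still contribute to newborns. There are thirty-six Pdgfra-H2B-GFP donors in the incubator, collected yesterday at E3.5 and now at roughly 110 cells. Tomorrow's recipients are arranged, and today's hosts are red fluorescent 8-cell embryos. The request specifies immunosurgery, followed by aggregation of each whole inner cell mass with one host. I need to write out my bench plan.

An inner cell mass this old has two different faces, epiblast and polarised primitive endoderm, and it can no longer make trophectoderm. The host has to wrap it completely. My instinct would be to offer the epiblast for easier mixing, but that leaves endoderm on the outside, occupying the place of trophectoderm. Those embryos can implant yet fail before term, and I might wrongly blame donor age.

I will therefore put the green face against the red blastomeres. I will keep the partners apart in M2 with 300 µg/ml phytohaemagglutinin, roll the donor into position under fluorescence, and push gently until it sticks. After an M2 rinse, each pair goes into KSOM under oil. I will look again there, since a loose donor could roll over.

Most pairs can go into the oviducts of day-one recipients after about 24 hours. I will keep a few to 48 hours and stain for CDX2, looking for an unbroken trophectoderm around every donor cell. Green endoderm at the surface will count as failure, however good the cavity looks.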